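When a control quietly produces the same effect as a treatment, "no difference" can describe a treatment that works perfectly well.

In memory research, mice lacking a light-sensitive protein serve as controls for optical brain stimulation. Yet illumination just before and during a maze test can leave even these animals exploring at chance, perhaps because it distracts them. Equal scores then say nothing about whether stimulation impairs recall.

In RNA research, short sequences are tested for their ability to block a splice site by comparison with a neutral one. If that reference harbours an unnoticed blocking motif, an effective candidate merely ties with it and gets dismissed.

Each tie arises because both sides have been pushed the same way.

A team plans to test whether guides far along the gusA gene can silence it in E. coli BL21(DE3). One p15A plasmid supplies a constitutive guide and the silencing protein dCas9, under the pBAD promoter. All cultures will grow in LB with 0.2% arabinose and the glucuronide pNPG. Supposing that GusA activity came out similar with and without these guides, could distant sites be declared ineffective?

The no-guide culture corresponds to the illuminated mouse and the reference sequence. Its arabinose, intended only to switch on dCas9, also keeps GusA low, probably through catabolite repression, by which an available sugar shuts down the use of other foods. A tie would leave the question open, and useful target sites might be written off.

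As in the maze, the assay itself needs changing. Fortunately, this plasmid leaks enough dCas9 for about 100-fold knockdown, so no arabinose should be the default. Grow cells for three hours with 1 mM pNPG and no added sugar. Verify that pNPG raises control activity roughly 100-fold, and that a guide on the non-template strand within about 500 bases of the start codon brings it back down. Then judge the distant guides in that same medium.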